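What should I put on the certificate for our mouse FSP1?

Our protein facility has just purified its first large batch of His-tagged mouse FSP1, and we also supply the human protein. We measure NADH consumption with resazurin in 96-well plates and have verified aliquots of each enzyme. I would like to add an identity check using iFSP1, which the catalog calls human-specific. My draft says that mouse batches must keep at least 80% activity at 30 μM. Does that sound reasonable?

Best answer: Purified mouse FSP1 is inhibited by iFSP1 in this assay, even though mouse cells are spared. The IC50 is roughly 13 μM for mouse and 0.3 μM for human, so good mouse batches would keep only about 30% activity and fail your rule. Test near √(IC50 human × IC50 mouse), about 2 μM, where you should expect roughly 85% remaining for mouse and 15% for human. Those estimates rest on one laboratory's work, so titrate both verified aliquots at your fixed substrate concentrations and take the final dose and limits from your own curves.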